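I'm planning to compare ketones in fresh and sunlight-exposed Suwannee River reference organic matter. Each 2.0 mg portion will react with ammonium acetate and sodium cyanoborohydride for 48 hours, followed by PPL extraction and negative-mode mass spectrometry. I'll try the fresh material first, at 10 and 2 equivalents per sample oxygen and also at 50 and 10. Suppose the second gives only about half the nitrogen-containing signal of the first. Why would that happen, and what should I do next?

Raising both reagents fivefold can roughly halve that signal in this material, so don't read it as a call for still more reagent. The cause is unknown. Less amine may form, or less may be recovered and detected, perhaps because extra acetate raises the extraction pH. Extracted nitrogen falls too, though less, which argues against ionization being the whole explanation.

Bracket the dose once, including the exposed material, which may behave differently. Run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents of acetate and reductant. Add a 10/2 pair that you top up to 50/10 just before workup, so that it meets the excess only after reacting. Acidify in a fume hood because hydrogen cyanide can form. Record the pH before extraction, then compare nitrogen-containing signal and extracted nitrogen per carbon.

If 50/10 matches or beats 10/2, take the lowest dose that gives the maximum. If both 50/10 and the topped-up pair drop, try correcting the pH or desalting, and retest to see whether it helps. If only 50/10 drops, stay near 10/2 and extend the time when you need more conversion.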